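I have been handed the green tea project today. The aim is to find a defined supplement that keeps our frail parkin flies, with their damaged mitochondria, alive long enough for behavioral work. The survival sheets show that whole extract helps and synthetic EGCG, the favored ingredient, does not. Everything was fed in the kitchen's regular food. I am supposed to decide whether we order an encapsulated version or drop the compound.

These counts come from flies eating a supplement plus everything in the kitchen recipe, which includes nipagin. That preservative can harm mitochondria and might cancel the benefit of a slightly toxic synthetic preparation while the extract still works. The evidence covers only one fly mutant, so I need my own check.

Before deciding, I will give mutants and healthy flies EGCG, extract or neither, with and without nipagin, in replicate vials at unchanged doses. If EGCG's advantage over matching unsupplemented food clearly grows without nipagin, that supports masking. Extra deaths in healthy flies would flag toxicity.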